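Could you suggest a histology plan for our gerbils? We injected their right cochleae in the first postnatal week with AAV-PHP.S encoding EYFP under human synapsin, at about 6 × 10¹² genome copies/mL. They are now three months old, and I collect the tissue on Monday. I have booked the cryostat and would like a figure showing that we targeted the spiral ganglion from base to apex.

Book a vibratome instead, and expect that most inner hair cells may be labelled too. Synapsin does not restrict this vector to neurons, and thin mid-modiolar cryosections contain too few hair cells to test your targeting.

1. Fix, decalcify and slice at 220 µm perpendicular to the modiolus.
2. Keep one slice per turn containing the hair cell row and the neurons supplying it.
3. Stain EYFP with anti-GFP, neurons with anti-parvalbumin and inner hair cells with anti-calretinin.
4. Clear the slices, collect confocal stacks and plot positive over total cells for both types.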